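An average can bury a large change in one of its parts. In cells lining blood vessels, a weak ligand may activate the receptor TIE2 only where cells touch. A blot of whole cells barely moves, probably because the idle receptor elsewhere swamps the signal.

In fruit fly follicle cells, myosin phosphatase gathers rhythmically at a contracting patch. Averaged across the cell's base, it looks steady, because the patch gains what its surroundings lose. Both measurements cover more territory than the response does.

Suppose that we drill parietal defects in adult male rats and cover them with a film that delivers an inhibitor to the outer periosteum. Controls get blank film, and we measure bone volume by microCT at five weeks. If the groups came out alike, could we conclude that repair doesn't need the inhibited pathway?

Here too the measurement extends beyond the intervention, and unaffected material pulls any difference toward zero. Old bone, and new bone on the dural side facing the brain, could make a necessary pathway seem dispensable.

In mouse parietal defects, about 60% of new bone is dural. The genetic driver SMA-CreERT2 barely reaches that surface, so pooled microCT can miss a real knockout effect. For rats and films this is only a suspicion, so map the drug's reach and measure each site's share in controls. Section through the defect centre, trace new bone separately at the outer surface, leading edge and dural surface, and make the primary comparison where the drug arrives.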